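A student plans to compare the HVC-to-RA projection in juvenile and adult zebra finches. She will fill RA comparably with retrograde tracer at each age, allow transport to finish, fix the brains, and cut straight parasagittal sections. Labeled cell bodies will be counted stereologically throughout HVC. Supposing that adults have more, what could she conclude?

A long projection is being quantified in sections that may not follow its route. Where a method needs continuous axons within one section, fibers passing out of it go uncounted. This probably explains why evoked HVC currents in RA are reportedly smaller in straight parasagittal slices than in slices tilted about 26°, and unequal losses could imitate an age difference.

That error requires the axon to carry something after it has been cut. Here the tracer completes its journey in the intact bird. A labeled cell body stays labeled wherever the knife later crosses its axon, and sampling covers the whole nucleus.

The ordinary parasagittal series is therefore appropriate. Given comparable uptake and a difference consistent across birds, she can conclude that more HVC neurons project to RA in adults, and should report the estimated total per hemisphere at each age.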